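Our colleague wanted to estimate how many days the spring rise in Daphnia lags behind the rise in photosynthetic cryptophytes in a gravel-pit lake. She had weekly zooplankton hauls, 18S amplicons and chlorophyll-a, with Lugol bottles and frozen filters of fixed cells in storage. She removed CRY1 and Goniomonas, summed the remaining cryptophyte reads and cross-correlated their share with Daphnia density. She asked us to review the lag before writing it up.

The lag needs recalculating from cell counts. Cryptophytes without visible chloroplasts can be abundant, and some apparently receive the names of photosynthetic genera, so they survive her filter. If they rose before the algae did, her curve starts early and her lag is too long.

She should hybridize the stored filters by CARD-FISH with a general cryptophyte probe such as CryptoB, counterstain with DAPI and score every positive cell for chloroplast autofluorescence. Probe specificity needs checking, and known phototrophs must still fluoresce after processing. For each date, she then calculates:

Plastidic cells per mL = (plastidic probe-positive cells ÷ all DAPI-stained eukaryotes) × total eukaryotes per mL.

That series goes into the cross-correlation. Settling-chamber counts of chloroplast-bearing cryptophytes from the Lugol bottles would also serve. Reads and chlorophyll-a belong alongside for comparison. Rescaling the reads by a constant cannot help, since it leaves every peak on the same date.

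The evidence for hidden cells is limited, and their affiliation is inferred. Tallying aplastidic cells, minus those detected with a separate CRY1 probe, will show how much they matter here.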